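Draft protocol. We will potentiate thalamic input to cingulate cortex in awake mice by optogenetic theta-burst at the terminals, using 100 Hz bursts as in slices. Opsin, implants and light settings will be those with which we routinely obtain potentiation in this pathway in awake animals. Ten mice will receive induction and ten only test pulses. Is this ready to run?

Comments. A method that originates in isolated tissue can disappoint when its effect in the animal is merely assumed. Labs report mixed outcomes, so each preparation needs its own check. Orbitofrontal input to dorsomedial striatum, for example, can ignore theta-burst and 5 Hz yet be strongly depressed by minutes of 60 Hz.

Your check is already done. This pattern potentiates thalamus-to-cingulate responses in awake mice, including yours under these very settings. Go ahead:

1. Record the usual 30-minute baseline.
2. Deliver theta-burst as drafted, and record for 30 minutes more.
3. Average within each mouse, and report the change relative to controls.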